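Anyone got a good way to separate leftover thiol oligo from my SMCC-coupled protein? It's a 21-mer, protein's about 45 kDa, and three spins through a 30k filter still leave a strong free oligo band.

Anion exchange is my first choice, as it also removes unconjugated protein. Your oligo is only about 6.5 kDa, but it is extended, charged and can form disulfide dimers, so 30k filters often retain it.

1. Quench remaining maleimides with about 1 mM cysteine for 15 minutes, then exchange into 20 mM Tris, pH 8, with 50 to 100 mM NaCl.
2. Load a small Q column and run a gradient to 1 M NaCl over 20 to 30 column volumes. Free protein usually elutes first, then conjugate, then oligo, though the last two can be close. Without an FPLC, use Q spin columns and 50 mM salt steps.
3. Follow 260 and 280 nm, and check fractions by SDS-PAGE, staining for DNA and then protein.
4. Pool the clean fractions and desalt on your 30k filter.

If the protein has a His tag, nickel resin is easier: bind, wash the oligo away with 0.5 M NaCl, and elute with imidazole. If it dislikes high salt or the peaks overlap, use Superdex 75 or 200. Both alternatives can leave unconjugated protein behind. I'd avoid a 50k filter, which risks losing conjugate.

Next time, use only one to two equivalents of freshly reduced, desalted oligo, so there is less to remove.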